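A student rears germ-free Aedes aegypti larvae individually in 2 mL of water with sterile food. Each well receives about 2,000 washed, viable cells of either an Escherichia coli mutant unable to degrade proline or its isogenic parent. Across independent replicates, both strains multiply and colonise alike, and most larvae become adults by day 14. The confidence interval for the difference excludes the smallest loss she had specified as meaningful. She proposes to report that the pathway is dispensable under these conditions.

Two thousand cells in 2 mL is only 10³ CFU/mL, and that starting density decides how to read her result.

**Question 1. When can normal adult yield conceal a useful pathway?**

This can happen with inocula near 10⁸ CFU/mL, probably because cells grown in rich broth deliver ready-made nutrients. The evidence comes from fatty acid degradation, and extension to amino acids remains untested. Her small, washed inoculum carries very little material, so the population had to grow on the larval diet. That concern does not apply.

**Question 2. Which analysis is appropriate?**

The ordinary binomial mixed model, adult ~ strain + (1 | replicate), is sufficient. She should report the difference in adult probability and its confidence interval alongside the bacterial counts. No further dose is needed.

**Question 3. Is her conclusion justified?**

Yes. The parent supports development, the mutant grows and colonises normally, and the interval rules out a meaningful loss. She can call proline degradation dispensable for adult yield, stating the host, starting density and diet.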